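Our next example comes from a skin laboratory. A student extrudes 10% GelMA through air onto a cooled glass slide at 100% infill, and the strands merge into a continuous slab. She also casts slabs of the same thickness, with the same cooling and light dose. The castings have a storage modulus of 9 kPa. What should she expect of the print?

You may remember that GelMA printed inside a gelatin microparticle bath can end up over ten times softer than a casting, probably because trapped particles melt and leave pores. But look at where her strands went. They passed through air onto glass, so there were no particles to trap. They also fused, and they were cooled and cured like the castings. She can therefore take the ordinary route: plan on roughly 9 kPa, perhaps a little less if small gaps remain, and confirm it with a printed slab on the rheometer.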